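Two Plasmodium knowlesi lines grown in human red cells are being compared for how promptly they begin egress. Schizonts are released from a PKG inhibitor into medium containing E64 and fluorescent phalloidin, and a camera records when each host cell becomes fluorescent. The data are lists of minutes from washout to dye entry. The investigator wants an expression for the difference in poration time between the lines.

The telling detail is that E64 was present while the clock ran. In P. falciparum it can delay vacuole rupture and poration about twofold, besides blocking host rupture.

Write a line's mean observed time as O = T + D, where T is its E64-free time and D is the added delay. For lines A and B, subtraction gives:

O(A) − O(B) = [T(A) − T(B)] + [D(A) − D(B)].

The last bracket vanishes only if both delays match. If A is faster because of a protease that E64 inhibits, A can suffer the greater delay, erasing its lead. These data cannot separate the brackets, so we must make D zero by omitting E64.

Accordingly, match the arrest durations, wash into E64-free medium at 37°C, and choose the recording window from a pilot in that medium. Film promptly and rapidly, bounding missed poration by host rupture. Retain cells that ruptured before filming, and report those that never do.

Results differ between laboratories and may not transfer to P. knowlesi. Check with a separate E64 arm: across independent experiments, the change in the between-line difference estimates D(A) − D(B).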